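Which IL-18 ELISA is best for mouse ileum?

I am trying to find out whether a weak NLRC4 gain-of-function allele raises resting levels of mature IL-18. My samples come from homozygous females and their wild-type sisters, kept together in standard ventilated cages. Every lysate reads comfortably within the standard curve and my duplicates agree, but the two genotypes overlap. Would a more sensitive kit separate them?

Probably not, because you already have plenty of signal. Much of it is likely induced by ordinary gut bacteria, in sisters of either genotype, and it can swamp a weak allele. You need to lower that biological background. Germ-free wild types have very little intestinal IL-18, so any that the mutation sustains becomes visible.

Try your current kit on serum, which can differ even in colonized mice. Then ask a gnotobiotic core to rederive heterozygous embryos and breed littermates in isolators, checking sterility by culture and 16S PCR. Expect a wait of several months.

Compare four matched groups: mutants and wild types raised germ-free, and both raised in your usual cages. Measure whole ileum in one run, normalized to protein. Check that the wild-type signal collapses without microbes, and fit a model with genotype, housing and their interaction to see whether the gap widens. Confirm extra 18 kDa IL-18 by western blot.

This is not established for most alleles, and yours might need bacterial ligands, which is another reason to keep the colonized groups.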